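# Genotyping yeast progeny with the dsdAMX marker

## Can I trust D-serine plate calls?

Expect more wrong genotypes from dsdAMX than from antibiotic markers when scoring deletions in haploid *Saccharomyces cerevisiae* progeny. Plan for roughly one error in ten, possibly one in five. This rests on a single cross, with the marker at MSG5 in a BY4741/2-derived background, so let your own check decide what you do.

The marker itself may be harder to score, but that cause has not been shown. The trouble could instead lie with particular plates or one deletion construct. Whether false positives or false negatives predominate is not established.

The problem is also not established for other loci, strain backgrounds or medium recipes. Plate scoring remains reasonable for antibiotic markers.

## Why do the errors matter, and would routine controls catch them?

With balanced alleles and a random, symmetric error rate e, regression estimates of the locus's effect and interactions are multiplied by about 1 − 2e. A 10% error rate therefore shrinks them by about 20%. Strong interactions can survive this, while weak ones may be lost. Errors that depend on the other segregating alleles could also create false interactions.

Routine controls cannot rule this out. Opposite errors can cancel and leave 1:1 segregation intact, duplicate pins repeat systematic errors, and parents do not represent every progeny genotype.

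## How do I check my own cross?

Test both alleles by PCR in 20 plate-positive and 20 plate-negative progeny of varied genotypes, plus both parents. If any mismatch is confirmed, type all progeny and review the medium. No mismatches in n progeny puts the error rate below about 3/n at 95% confidence, here 7.5%. Accept plate calls if that is tolerable, and otherwise test more.

## How should I settle the final genotypes?

Verifying calls independently and correcting disagreements is workable. If you already have sequencing or expression data, confirm that the gene gives only background signal in supposed deletion strains and is detectable in the others. Expression data serve only if the intact gene is clearly expressed under your conditions.

Otherwise, try three-primer colony PCR first. Combine a flanking primer with one inside the cassette and one inside the native gene, so that each allele gives a differently sized product. Use the stock you will phenotype, record plate and molecular calls separately, and leave unresolved genotypes missing.

If you cannot verify the calls, treat them as provisional and keep only conclusions that would survive 10–20% misclassification at that locus.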